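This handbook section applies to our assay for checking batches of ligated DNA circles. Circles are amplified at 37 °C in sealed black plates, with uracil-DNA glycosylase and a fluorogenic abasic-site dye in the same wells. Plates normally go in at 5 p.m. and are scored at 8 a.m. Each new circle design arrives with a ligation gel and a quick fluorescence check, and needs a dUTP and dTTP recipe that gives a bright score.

1. Set the scoring time first, and compare recipes at that time, which here is 15 hours. High dUTP fractions are brightest for approximately 100 minutes, but fractions below about 2% come out ahead in long incubations. A quick check therefore points to the wrong recipe. Begin around 1% for overnight plates, and favor high fractions for readings within an hour.

2. Prepare 0, 0.5, 1, 2, 10 and 100% dUTP, calculated as dUTP/(dUTP + dTTP). This spacing covers the low end, which even steps would skip.

3. Hold dUTP plus dTTP at 1 mM, each other nucleotide at 1 mM, dye at 50 µM and glycosylase at 20 U/mL. Differences will then reflect the fraction alone.

4. Estimate possible sites by multiplying the fraction by the dUTP plus dTTP consumed. At complete consumption, 5% already matches the dye supply, leaving none for further sites. Treat this as an accounting guide, since it is not a measured cutoff.

5. Record all 15 hours, subtract the 0% well, and rank the final values. Subtraction removes background unrelated to uracil. Do not stop because early replicates agree, as their agreement says nothing about later crossings.

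6. Inspect the curve shapes. Low fractions that keep rising while high fractions plateau show how much the choice depends on the scoring time.

7. If 0.5% ranks first, test lower fractions, because the optimum may lie outside the series. Replicate the winner and its neighbors to establish the size of the advantage.

8. Repeat after any change of circle, enzyme, dye or nucleotide concentration. The guide values rest on a single template and dye, and the suspected cause, crowding of labels, is unconfirmed.

9. Keep this recipe out of short-template primer extension and short nick translation protocols. Those reactions make little DNA and need high fractions.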